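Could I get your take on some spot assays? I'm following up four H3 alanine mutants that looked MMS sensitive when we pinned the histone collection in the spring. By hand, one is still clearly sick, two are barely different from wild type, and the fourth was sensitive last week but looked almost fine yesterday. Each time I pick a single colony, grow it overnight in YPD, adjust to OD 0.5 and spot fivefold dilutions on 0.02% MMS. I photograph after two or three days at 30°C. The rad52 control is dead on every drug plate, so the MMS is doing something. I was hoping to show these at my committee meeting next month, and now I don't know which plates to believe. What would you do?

I'd believe that the consistently sick strain is sensitive and treat the other three as unresolved. My first suspect is the plates, because MMS decays in agar. Your rad52 control dies at much lower doses, so it can't tell you whether a plate is full strength. Photographing on different days adds to this, since mildly sensitive strains catch up by day three.

For the fourth mutant, the other possibility is that you picked a suppressor or a contaminant from a mixed well. The two weak ones may need more MMS, or may have been false positives from light pinning or slow growth.

One experiment should sort this out. Restreak from the freezer and spot three colonies per mutant on 0, 0.01, 0.02 and 0.03% MMS, with the collection's own wild type on every plate. Add MMS to agar cooled to about 55°C, use the plates within a day, and photograph at both 48 and 72 hours. Your reliably sick mutant makes a useful gauge of plate strength.

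If the fourth mutant's colonies agree, plates or timing were probably responsible. If they differ on the same plate, sequence the histone gene, and remake the strain if the mutation is correct (or backcross it, after checking that it's still haploid). If the weak pair still resemble wild type at 0.03%, report them as not confirmed. Repeat twice, and you'll have a solid committee figure within three weeks.

Present these as phenotypes of the library strains, since a stock with a secondary mutation or altered ploidy can repeat perfectly. Before attributing sensitivity to a substitution, integrate it into a fresh haploid and test several isolates beside an identically built wild type. That can follow the meeting.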